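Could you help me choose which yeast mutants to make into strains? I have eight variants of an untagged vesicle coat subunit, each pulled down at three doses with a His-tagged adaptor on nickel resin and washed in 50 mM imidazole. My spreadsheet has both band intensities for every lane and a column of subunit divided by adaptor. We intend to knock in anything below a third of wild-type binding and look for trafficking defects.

Settle the binding scores before applying your cutoff. At this imidazole concentration, adaptor may survive washing better when the subunit binds it. If wild type retained twice as much adaptor as a variant did, your ratio would double that variant's relative score, and you could discard a strain worth making.

1. Run adaptor alone, plus every subunit dose without adaptor, alongside the complete reactions. Hold adaptor input, resin volume, washes and loaded fraction constant.
2. Convert intensities to pmol with standards for both proteins on each gel.
3. Plot recovered adaptor by variant and dose across independent repeats. Nobody knows how common partner-dependent retention is, so let this plot decide. Keep your existing column only if recovery stays at the adaptor-only level, apart from scatter.
4. Otherwise, calculate bound subunit as recovery with adaptor minus recovery without it. Score each variant as bound variant / bound wild type at matching doses, and report adaptor separately.
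5. Shortlist from those scores, noting which candidates cross the cutoff between calculations.

The scores are semiquantitative, so keep borderline candidates. Before building strains, confirm the defects by capturing biotinylated subunit instead.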